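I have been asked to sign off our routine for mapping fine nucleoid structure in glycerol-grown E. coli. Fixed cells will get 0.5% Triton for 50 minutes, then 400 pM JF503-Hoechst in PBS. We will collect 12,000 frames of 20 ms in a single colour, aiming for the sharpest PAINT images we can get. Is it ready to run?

The numbers look sensible, but the medium seems to have been picked for being sufficient. Knowing that a label blinks unaided tells me nothing about where it is brightest. Emission can vary with the solution, probably through the dye's local environment.

In our case, the sufficient medium is PBS, and it would give believable images with about 18 nm precision when about 12 nm is available.

I'll make one amendment. The probe goes into fresh 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl, set to pH 8.0 after MEA addition, where it yields more photons per frame. Binding times are much the same, so concern about thiol-driven dark states doesn't justify PBS. I'll keep the complete recipe, as nobody has established which component helps, and confirm the gain on one field imaged in both buffers, with three washes between.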